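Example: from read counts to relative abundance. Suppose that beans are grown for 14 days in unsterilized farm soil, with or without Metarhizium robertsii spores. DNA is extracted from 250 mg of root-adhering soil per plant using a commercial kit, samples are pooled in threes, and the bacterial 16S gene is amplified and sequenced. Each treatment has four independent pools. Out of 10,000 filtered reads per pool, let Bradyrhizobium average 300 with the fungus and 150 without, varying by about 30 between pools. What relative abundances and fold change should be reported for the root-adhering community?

The count begins with bacteria in the soil clinging to the roots. Sampling leaves behind most of those inside roots and nodules, as is appropriate for the root-adhering community. Extraction then misses some tough cells and loses some DNA to soil particles, while recovering some from dead cells. Pooling averages three plants, and amplification and filtering weight each taxon by its primer match and 16S copy number. These biases affect the absolute percentages, but with the same soil and protocol they should largely cancel between treatments. The fungus's nuclear ribosomal genes are not targets of bacterial 16S primers, so the inoculum should not appreciably swell the denominator.

DNA can also enter along the way, and Bradyrhizobium is a familiar contaminant of extraction and PCR reagents. However, 250 mg of farm soil holds roughly 10⁸ to 10⁹ bacteria. Even allowing for extraction losses, supplying 1.5% of the reads would take roughly a hundred thousand to millions of contaminating gene copies, whereas reagents typically contribute something like tens to thousands. The contamination would also have to favor one treatment consistently. Since Bradyrhizobium is a common soil and root inhabitant, the pots are by far the likelier source.

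At the last step, the counts become 300/10,000 and 150/10,000. Taking 30 reads as the standard deviation between pools, each mean of four pools has a standard error of about 15 reads. The difference of 150 reads is therefore about seven times its standard error of 21.

The values to report are 3.0% with M. robertsii and 1.5% without, each varying by about 0.3 percentage points across four pools. This is a twofold increase in the relative abundance of Bradyrhizobium among 16S reads from root-adhering soil.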